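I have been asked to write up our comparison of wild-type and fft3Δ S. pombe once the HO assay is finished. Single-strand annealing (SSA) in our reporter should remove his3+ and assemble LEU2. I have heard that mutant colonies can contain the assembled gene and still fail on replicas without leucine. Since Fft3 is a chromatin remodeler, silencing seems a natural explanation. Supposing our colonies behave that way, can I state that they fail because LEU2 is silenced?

A rushed draft would turn a possibility into a mechanism. The effect itself is established, and I should expect most or all of the mutant's double negatives to contain the SSA product. Its cause is unknown. Silencing is possible, as are slow repair, generally slow growth and mixed colonies.

What I can establish is the pathway. I will purify 10–20 double negatives per strain from the nonselective plates and sequence the marker and cut site against parental and Leu+ controls. Every clone with the SSA junction counts as SSA. Labeling those clones end joining would put a false switch in the paper.

If we want to pursue the growth failure, I can try restreaking confirmed clones with and without leucine and incubating longer. That may not restore growth, and any that stay negative would need their full LEU2 sequence and expression checked.

The pathway assignment does not have to wait for that. I will report which clones carry the junction despite failing on the replica, and write that the reason is unknown.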